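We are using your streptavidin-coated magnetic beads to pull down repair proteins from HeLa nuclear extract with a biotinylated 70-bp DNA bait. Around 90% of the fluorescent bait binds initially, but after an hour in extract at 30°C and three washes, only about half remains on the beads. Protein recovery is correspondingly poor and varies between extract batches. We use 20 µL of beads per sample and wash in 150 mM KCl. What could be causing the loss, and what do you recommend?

My best bet is nuclease activity in the extract, which would explain both the loss and the batch variation. Losing just the labelled end removes the signal. Less likely are release of intact bait, which extract helicases can promote, and bead loss during washing. Your 150 mM KCl will not disrupt biotin binding.

To distinguish these, incubate loaded beads in buffer, extract, and extract with 10 mM EDTA. Sample at 0, 15 and 60 minutes, and run supernatants and beads on a denaturing gel, eluting at 95°C in formamide with EDTA. Short fragments indicate nucleases, while full-length DNA in the supernatant indicates release or unwinding. Loss in buffer alone points to handling or loosely adsorbed bait.

For degradation, put three to five phosphorothioate linkages at each exposed end, add about 50 µg/mL competitor DNA, and try 15 to 30 minutes at 4°C. Titrate the competitor, since it also binds repair proteins. If you need 30°C, shorten the incubation.

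For intact release, deplete ATP with hexokinase and glucose if your proteins allow, and put dual biotin and the dye on the same strand. Covalently coupled bait is the fallback. For handling losses, prewash loaded beads in 1 M NaCl, include 0.02% Tween 20, and allow two minutes on the magnet.

Check that 20 µL of beads still retains the bait before scaling up, as extra beads mainly add background.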